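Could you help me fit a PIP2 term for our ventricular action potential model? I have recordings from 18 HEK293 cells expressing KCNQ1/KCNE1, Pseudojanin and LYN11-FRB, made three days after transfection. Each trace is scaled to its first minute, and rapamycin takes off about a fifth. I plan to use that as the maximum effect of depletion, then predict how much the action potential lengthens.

First compare your unscaled, pre-rapamycin current densities with matched cells expressing catalytically dead Pseudojanin and anchor. The live enzyme works even unrecruited and can remove almost all this current, so your fifth could badly understate the maximum.

Patch 10–25 fluorescent cells per group, however small their currents, at the same voltage and time after break-in. The fraction already lost is 1 − (mean live pA/pF / mean dead pA/pF). Labs disagree on its size, so you need your own value. If it is substantial, keep that fifth out of the model, because it describes only leftover current.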